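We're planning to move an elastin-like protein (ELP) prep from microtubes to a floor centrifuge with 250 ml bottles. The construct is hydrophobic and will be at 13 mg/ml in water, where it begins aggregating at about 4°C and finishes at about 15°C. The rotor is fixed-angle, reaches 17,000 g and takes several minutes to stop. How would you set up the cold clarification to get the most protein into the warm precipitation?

Best answer. Notice that you'll be trying to keep something in the liquid under conditions where it has already started to leave. With a gradual transition, that usually works better than you'd fear, but you pay for time spent at speed. The likely reason is that more of the small aggregates get to the wall, perhaps helped by the sample warming.

The instinct with big bottles is to spin for a good long while, and I suspect that would send avoidable amounts of your ELP out with the debris. At bench scale, losses can rise from under a fifth at 2 minutes to about a third at 30. That's for one construct, and the times won't transfer directly: your particles have farther to travel, and they keep sedimenting during acceleration and braking.

So calibrate in the actual rotor. Prechill it, use your intended fill volume, and try holds of 2, 5 and 10 minutes with identical ramps. Take the liquid's temperature after each. Quantify ELP in pellet and supernatant by gel, correct for volume and dilution, and calculate the pellet's share of the total. Pick the shortest programme that removes the contaminants, going longer only if none does.

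Try all that before dissolving the problem in urea. A 4 M dose can hold off the transition to 50°C or beyond, and you'd have to remove it from the whole batch before you could precipitate anything by warming.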